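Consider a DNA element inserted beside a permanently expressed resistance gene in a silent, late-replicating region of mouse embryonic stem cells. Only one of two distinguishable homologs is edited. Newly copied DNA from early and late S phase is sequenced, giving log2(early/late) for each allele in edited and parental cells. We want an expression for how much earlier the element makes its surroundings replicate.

The resistance gene brings its own active promoter into silent DNA. The allelic difference is therefore D = B + M + E + I, comprising baseline, marker, element and their interaction. Subtracting parental cells removes only B. Subtracting a marker-only line also removes M, but leaves I.

We should therefore minimize the marker's influence by design. Mouse PGK can make M positive, whereas human PGK driving a short, terminated transcript usually leaves it near zero. Choose the latter and verify M locally. If the element boosts transcription, excise the marker to isolate E.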